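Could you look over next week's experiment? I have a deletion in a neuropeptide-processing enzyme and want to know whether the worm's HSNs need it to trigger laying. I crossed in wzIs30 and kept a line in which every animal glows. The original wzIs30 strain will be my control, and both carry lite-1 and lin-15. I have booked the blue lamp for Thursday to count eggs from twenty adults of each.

Move the booking and set up crosses first. Homozygous wzIs30 sometimes disturbs HSN development, and your deletion could make that more likely, lowering counts without any signaling defect. Your control would not reveal this.

Mate your glowing deletion males to deletion hermaphrodites without the insertion, keeping lite-1 and lin-15 throughout. Do the equivalent wild-type mating. Collect fluorescent late L4 daughters, which are heterozygous, and test them after 24 hours on retinal. Examine HSN anatomy by YFP in both groups. If the mutant neurons still look wrong, you cannot blame signaling alone.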